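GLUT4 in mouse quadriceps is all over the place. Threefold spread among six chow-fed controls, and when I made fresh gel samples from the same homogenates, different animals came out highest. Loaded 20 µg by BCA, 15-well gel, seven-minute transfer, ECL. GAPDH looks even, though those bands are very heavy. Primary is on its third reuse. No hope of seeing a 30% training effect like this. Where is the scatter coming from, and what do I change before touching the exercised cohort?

The scatter is mostly technical, because the ranking changed with the same homogenates. My first suspect is uneven transfer in that seven-minute run, followed by inconsistent sampling or heating, then tired antibody. Your GAPDH is probably saturated, so it would hide loading and transfer differences.

Thaw the homogenates fully and mix just before pipetting, since membranes settle. Warm in sample buffer for 30 minutes at 37°C and never boil, as GLUT4 aggregates. Load about 5 to 10 µg, avoid the outer lanes, and wet transfer cold at 100 V for 60 to 90 minutes. Use fresh primary in ample volume, normalise to a total protein stain, and image below saturation, ideally by fluorescence.

To locate the problem, run one preparation in six lanes beside six separate preparations of the same homogenate. Scatter in both sets implicates transfer or detection, and patchy total protein staining points to transfer. Scatter only in the second implicates preparation. Also run a 2.5 to 20 µg series to find the linear range.

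Aim for a replicate CV around 10% and consistent values for your six controls before starting the cohort. Then interleave the groups on duplicate gels, with a pooled reference on each and single-use aliquots. If stable differences between animals remain, check the dissection, because red and white quadriceps differ in GLUT4. Powdering the whole muscle avoids that.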